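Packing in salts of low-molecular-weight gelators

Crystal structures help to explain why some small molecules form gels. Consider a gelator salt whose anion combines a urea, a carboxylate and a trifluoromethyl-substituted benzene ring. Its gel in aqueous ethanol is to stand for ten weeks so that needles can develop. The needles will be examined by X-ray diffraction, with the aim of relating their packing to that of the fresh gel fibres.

This comparison requires needles and fresh fibres to consist of the same substance. In one urea carboxylate salt, weeks of growth from aqueous ethanol replace the aryl CF₃ with a carboxylic acid, and a related gelator might react likewise. Treating poor density as rotational disorder would conceal the change. Whether the salt promotes its own hydrolysis or a stray base is responsible, the product has the same mass and the procedure is identical.

1. Record high-resolution negative electrospray spectra of a washed needle, the surrounding liquid and the original powder.
2. Search for a new signal 23.998 Da lighter than the parent anion, letting the needle's spectrum govern the refinement.
3. If the needle shows it, omit the terminal atoms and try a planar carboxyl model. This gives two difference peaks about 123° apart, whereas CF₃ gives three about 106° apart or a ring.
4. Reassess protons and charges after placing any oxygens.

Test stored gelator solutions for purity before making more gels. Use the needles as a guide to the fresh fibres only if they contain the unchanged anion.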